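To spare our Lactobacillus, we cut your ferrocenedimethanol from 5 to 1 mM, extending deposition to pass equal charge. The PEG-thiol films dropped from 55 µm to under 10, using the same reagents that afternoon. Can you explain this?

Most likely, the Lactobacillus are reducing the oxidized mediator back before it can crosslink the PEG. At 5 mM, you generate oxidant fast enough to outrun them. At 1 mM, the supply is roughly five times slower, so the same cells can take most of it. The recycled mediator returns to the electrode and is counted again, which is why equal charge doesn't give equal gel.

The longer run may also contribute, because oxidized mediator and partly linked polymer have more time to diffuse away before a network forms. To separate the two effects, deposit at 1 and 5 mM, with and without cells, at equal charge. A good cell-free film at 1 mM implicates the bacteria, while an equally thin one means the slow deposition itself is the problem.

I'd try these options in order:

- Return to 5 mM and minimize exposure. Add the cells last, deposit immediately and rinse straight away. A short run at 5 mM may well be gentler than a long one at 1 mM.
- If 5 mM measurably harms them, try 3 and 4 mM. Calibrate thickness and trapped cell number at each, since both can fall steeply near a threshold. Take 2 mM as a rough guide, though Lactobacillus may differ.
- Reduce the competition. Wash twice in sugar-free buffer and rest the cells for about 30 minutes. Check that the final mix stays near pH 7.4, because lactic acid slows thiol oxidation and has longer to accumulate in an extended run.
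- If you need 1 mM and it works without cells, you could test loading five to ten times fewer bacteria and growing them in the film. This may well fail, since even a modest loading can suppress gelation with so little mediator.

Before giving up any thickness, check whether the cells need sparing. Dissolve a 5 mM film in about 10 mM DTT and compare live/dead staining with unexposed cells given the same DTT treatment. If survival is similar, keep the original recipe.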